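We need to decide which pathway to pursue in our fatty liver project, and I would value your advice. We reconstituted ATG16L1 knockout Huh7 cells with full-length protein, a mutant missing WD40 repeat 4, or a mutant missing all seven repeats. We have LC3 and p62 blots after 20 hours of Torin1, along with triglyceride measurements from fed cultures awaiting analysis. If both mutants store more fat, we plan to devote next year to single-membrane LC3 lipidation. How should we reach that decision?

Deletions in the ATG16L1 propeller can impair canonical autophagy, and a small one does more damage than removing the whole structure. Without repeat 4, expect virtually no LC3 lipidation, possibly with loss of FIP200 binding even though its site survives. Without all seven repeats, cells may respond several hours late and degrade little at rest, yet look competent by 20 hours. Both of your mutants could thus accumulate fat through a canonical defect.

Start by adding K490A, which impairs single-membrane lipidation while leaving Torin1-induced lipidation intact. Use stable lines with comparable expression, retain the knockout and both deletions, and verify that full-length rescue reproduces parental behavior. Overexpression alone can inhibit autophagy.

Because your triglyceride data come from fed cells, give basal turnover priority. Incorporate azidohomoalanine for 18 hours, allow a two-hour chase, and quantify the label left 12 hours later. A line that keeps more is degrading less. Set the untreated lines side by side, as normalizing each to itself would remove the difference you need.

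Then follow starvation and Torin1 responses at 0, 1, 3, 6 and 12 hours, extending Torin1 to 24. Correct LC3-II for loading and take the bafilomycin value minus the vehicle value as flux. Flux that appears only late indicates delay, while its absence throughout indicates inactivity.

To investigate defects, co-immunoprecipitate FIP200, WIPI2 and ATG5 with ATG16L1 from resting and induced cells. Preserved ATG5 with diminished FIP200 or WIPI2 points toward recruitment. A more severe repeat 4 phenotype suggests an interfering remnant and does not establish a special role for that repeat.

Pursue the single-membrane pathway if K490A increases fat while canonical flux and basal turnover remain normal. Bear in mind that my expectations rest on sparse HeLa evidence, and findings elsewhere on whole-domain loss are mixed. Confirm the delay and basal defect in Huh7 before relying on either.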